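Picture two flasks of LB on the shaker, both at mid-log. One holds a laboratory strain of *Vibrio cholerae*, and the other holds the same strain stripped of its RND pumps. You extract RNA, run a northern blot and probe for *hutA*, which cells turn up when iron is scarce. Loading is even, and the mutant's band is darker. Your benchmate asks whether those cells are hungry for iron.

You can't say yet. Losing those pumps activates the envelope stress regulator CpxR, which also turns up *hutA*. Would feeding them iron settle it? No, because iron quiets Cpx too, as does knocking out siderophore production.

So probe for other Fur targets, namely *irgA*, *tonB1* and *vibF*. Then delete *cpxR* from both strains and blot again. Hungry cells should show several stronger bands even without CpxR. Here, expect the others to match and the *hutA* difference to disappear. That means Cpx is responsible, with no sign of starvation in LB. Other media need their own test.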